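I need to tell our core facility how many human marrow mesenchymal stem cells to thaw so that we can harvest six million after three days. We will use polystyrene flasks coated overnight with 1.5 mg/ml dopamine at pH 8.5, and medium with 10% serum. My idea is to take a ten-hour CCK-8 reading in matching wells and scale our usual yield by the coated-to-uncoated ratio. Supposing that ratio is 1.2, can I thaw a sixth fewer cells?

A CCK-8 reading reflects how many cells are present and how active each is, and by harvest their number depends on division. Heavy polydopamine gives these cells a firmer hold but slows their division. The signal exceeds that on plain plastic for roughly 12 hours, then lies below it at 24–72 hours, so your scaling could leave you short.

Because labs differ in what they find, base the order on your own pilot. Seed plain, heavily coated and lightly coated wells at the flask density, staying under about 4,000 cells per well. At 6, 24 and 72 hours, compare blank-corrected signal and DNA-based cell number with the plain wells. Should both finish lower, confirm the cause with EdU and a dead-cell stain.

For each surface, calculate fold expansion as cells at 72 hours divided by cells seeded. The viable cells needed equal six million divided by that figure, plus your usual allowance for handling losses.

Plan on lightly coated flasks, using dilute dopamine or a short soak, and order from their measured expansion.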